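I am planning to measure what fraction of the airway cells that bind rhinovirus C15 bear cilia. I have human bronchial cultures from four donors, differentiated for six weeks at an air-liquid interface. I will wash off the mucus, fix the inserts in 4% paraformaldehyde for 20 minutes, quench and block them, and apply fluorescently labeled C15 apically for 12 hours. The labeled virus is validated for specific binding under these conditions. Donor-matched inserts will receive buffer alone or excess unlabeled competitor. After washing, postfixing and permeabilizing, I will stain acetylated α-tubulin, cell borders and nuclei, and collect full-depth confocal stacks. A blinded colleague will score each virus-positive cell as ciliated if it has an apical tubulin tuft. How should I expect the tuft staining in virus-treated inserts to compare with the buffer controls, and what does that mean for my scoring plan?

The order of your steps settles most of this. In living cultures, rhinovirus C can damage ciliated cells and cause them to be shed, so twelve hours of exposure might remove the very feature you want to score, although findings on that early loss of tufts are mixed. Your cells are fixed before they meet the virus. They cannot support replication, retract cilia or mount a response that changes tubulin acetylation. Any wear from the long incubation should affect the buffer inserts equally.

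Could bound virus hide the tuft from the antibody? Its receptor, CDHR3, is concentrated on ciliated cells, so virus may well decorate the structures you stain. But the particles attach outside the membrane, whereas acetylated tubulin lies within the axoneme, and you permeabilize before staining. The two probes do not compete for a site. A dense, postfixed coat might slow antibody entry a little, but a tuft contains many cilia rich in this epitope, and you are scoring presence. Modest dimming would seldom change that call.

An error in the other direction would arise if virus fluorescence leaked into the tubulin channel and resembled a tuft, inflating your ciliated fraction. With ordinarily separated fluorophores, that should be small, and a patch of bound virus is unlikely to mimic a whole bundle of cilia. Cilia can also lean over neighboring cells, but your border stain and full-depth stacks let the scorer trace a tuft to its base. Mucus removal, validated binding and the competitor inserts make nonspecific sticking a minor concern.

I therefore expect tufts to look essentially the same, and to be about as frequent, in virus-treated and buffer inserts from the same donor, allowing for normal patchiness between inserts. I am quite confident of that, and the controls you already have would reveal a gross exception. Keep the scoring plan as written. A virus-positive cell without a tuft can be counted as nonciliated, with no correction for virus-induced loss, and you can report the ciliated fraction for each of your four donors.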